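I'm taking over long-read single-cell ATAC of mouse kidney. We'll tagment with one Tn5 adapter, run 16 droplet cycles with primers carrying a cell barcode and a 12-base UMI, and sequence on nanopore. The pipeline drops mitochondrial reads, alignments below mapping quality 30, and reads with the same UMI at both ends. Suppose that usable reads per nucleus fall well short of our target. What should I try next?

Before ordering another flow cell, I should ask what each filter assumes. The last treats two random labels as separate draws, so that agreement is too unlikely to be innocent. But when a strand's ends are complementary, they can pair, and a polymerase can extend one using the other as template. One draw then appears twice.

A single adapter gives my strands just such ends. They probably fold into a brief hairpin, letting the untagged 3′ end copy the strand's own barcode and UMI. The insert isn't duplicated, so I'd be deleting good reads and blaming the library.

In this kind of library, matching is normal: about 80% of dual-barcode reads on one platform, even after 16 cycles. Rejecting them costs about half the usable data. So my next move is to rerun without that filter. I'll extract both tags, reverse-complement one, and plot the edit distance between UMIs, expecting a tall peak at zero and a low one near 7–8. The cutoff goes between them, where few pairs pass after shuffling UMIs within each cell. I'll keep matched, unmatched and single-barcode reads, and let the matched copies correct each other's sequencing errors.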